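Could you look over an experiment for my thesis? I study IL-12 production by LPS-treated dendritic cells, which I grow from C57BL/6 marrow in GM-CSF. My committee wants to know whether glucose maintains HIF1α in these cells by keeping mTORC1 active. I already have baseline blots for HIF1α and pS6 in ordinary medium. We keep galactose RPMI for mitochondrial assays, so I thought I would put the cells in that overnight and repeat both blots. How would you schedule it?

Swapping in galactose is the customary way to withdraw glucose gently, but in your cells it removes the energy stress you need to test. Nitric oxide production stops, respiration recovers, and AMPK never turns mTORC1 down. You would probably lose HIF1α, keep pS6, and mistakenly decide that mTORC1 ignores glucose.

Build the experiment around a glucose dilution series with no substitute sugar, such as 10, 5, 2, 1 and 0 mM. Add LPS in normal medium at 8 am, wash into the test media with dialysed serum at 4 pm, and harvest at noon the next day. Include 20 nM rapamycin as your inhibited reference, 10 mM galactose, and a well with both sugars to exclude direct galactose effects.

Check viability, then blot pACC, pS6K, pS6 and HIF1α together. Rising pACC with falling pS6K down the series shows the mTORC1 response. HIF1α loss in galactose, with pS6K intact, shows an additional glucose requirement whose mechanism is unresolved. Confirm HIF1α activity using Phd3 mRNA, because Hif1a mRNA does not follow the protein.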